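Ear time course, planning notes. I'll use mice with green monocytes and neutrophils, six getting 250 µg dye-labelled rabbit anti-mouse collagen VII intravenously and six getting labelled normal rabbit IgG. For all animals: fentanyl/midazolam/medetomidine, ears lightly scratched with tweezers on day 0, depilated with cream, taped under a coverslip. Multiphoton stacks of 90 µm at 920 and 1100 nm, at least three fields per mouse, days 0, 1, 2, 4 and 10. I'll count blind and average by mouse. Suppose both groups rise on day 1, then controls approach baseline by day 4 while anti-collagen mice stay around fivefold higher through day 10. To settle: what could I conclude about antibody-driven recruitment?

Anti-collagen VII binds along the dermal–epidermal junction, where its clustered Fc regions activate complement and engage Fc receptors on myeloid cells. Bound antibody persists for many days, providing a continuing stimulus. Normal rabbit IgG circulates without forming this deposit.

Scratching and depilation also recruit neutrophils and monocytes, typically over hours to a couple of days. Could that, topped up by repeated taping and imaging, account for ten days of infiltration? If so, the controls would stay high too, because they get identical handling, anaesthesia, laser exposure and labelled foreign IgG. Instead, they approach baseline by day 4, just after the most closely spaced sessions. Handling can explain the shared day 1 rise, but not a sustained fivefold separation. Blind counts averaged by mouse give six independent values per group, a reasonable basis for an effect this large.

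I could conclude that anti-collagen VII drives sustained accumulation of monocytes and neutrophils in lightly scratched ear skin, evident by day 4 and lasting through day 10, beyond the transient response to preparation. I'll report the green cells as a combined population, plot each mouse's time course, and test the group-by-time interaction with mouse as the repeated unit, giving fold differences and confidence intervals for days 4 and 10.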